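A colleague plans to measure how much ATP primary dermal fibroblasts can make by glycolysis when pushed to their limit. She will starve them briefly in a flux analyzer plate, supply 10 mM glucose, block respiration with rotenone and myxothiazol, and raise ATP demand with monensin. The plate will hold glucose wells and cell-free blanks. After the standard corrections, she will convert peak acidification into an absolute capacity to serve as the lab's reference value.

The plan needs wells that contain cells but no sugar. In MCF7 cells, these drugs can leave an apparent glycolytic capacity of about a sixth of the glucose value with no sugar supplied, even after standard corrections. Cell-free blanks miss that signal. Whether fibroblasts share it has to be measured.

She should run wells given only 2 mM glutamine beside the glucose wells and blanks. All get 25 minutes of starvation, then fuel, then 1 µM each of rotenone and myxothiazol, and finally 100 µM monensin.

If the glutamine wells match the blanks, with cells attached and glucose wells responding, her calculation stands. If they clearly exceed the blanks, she should report this floor and give capacity both as measured and with the floor subtracted. Subtraction only estimates how far the value might be overstated, since glucose wells may not carry the same signal.

Because she wants an absolute reference, any floor also calls for comparing lactate release with proton production over one post-drug interval in both fuels. She should keep values showing about one lactate per proton and exclude any clear excess of acid.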